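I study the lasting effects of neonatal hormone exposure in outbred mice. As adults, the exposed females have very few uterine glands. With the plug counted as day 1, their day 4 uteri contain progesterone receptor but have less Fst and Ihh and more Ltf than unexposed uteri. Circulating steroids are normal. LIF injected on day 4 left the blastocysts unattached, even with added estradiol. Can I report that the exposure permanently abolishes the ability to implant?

That report could mistake a late uterus for one that can never implant. Your markers suggest that progesterone priming was incomplete when you injected. LIF depends on that priming, and estradiol cannot substitute for it. Normal circulating steroids and a detectable receptor do not show that the tissue responded on time.

Start by finding out whether it catches up. Run Ihh, Hdc, Fst and Ltf on exposed uteri from days 4 and 5, against unexposed day 4 uteri. Recovering progesterone targets and declining Ltf indicate a shifted window. A lag of roughly a day is known from only one knockout line, so your model may differ. If the targets never recover, a later injection is unlikely to work.

Next, move LIF to the day when exposed females look most receptive. If that is day 5, administer 50 µg intraperitoneally at 09:00 and collect after blue dye on day 6. Stain for COX2 around the embryos to verify attachment. Take exposed females given vehicle on that same day, because some may implant late by themselves. With spare protein, run a concurrent day 4 group to demonstrate the shift.

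Then examine the decidua, pairing day 7 rescued females with day 6 unexposed females so that the sites are equally old. A normal site count can conceal weak Bmp2 and Wnt4 expression or vessels entering the primary decidual zone.

If you see those defects, use diapause to ask whether more time under progesterone repairs them. Ovariectomize both groups on day 4 in the morning, and maintain them on 2 mg subcutaneous progesterone daily from day 5 through collection. Activate on day 9 with 25 ng subcutaneous estradiol plus 50 µg LIF. Assess attachment on day 10 and decidua on days 11 and 13.

Successful rescue would support delayed receptivity, although whether these females can deliver pups would remain untested.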